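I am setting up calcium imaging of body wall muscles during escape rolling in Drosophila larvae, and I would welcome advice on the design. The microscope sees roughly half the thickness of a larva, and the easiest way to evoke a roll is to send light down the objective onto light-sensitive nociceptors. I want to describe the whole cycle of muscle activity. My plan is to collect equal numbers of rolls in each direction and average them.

That average would mostly describe contraction. The animal rolls toward its nociceptive input, and in your arrangement the side facing the lens is entering the C-bend about 80% of the time. Matching the directions leaves this imbalance intact.

Plan one data set for each phase. Keep your present trigger for recruitment timing. For relaxation, stimulate the downstream Goro command neurons, which can produce both views, or accept about six rolls per usable recording.

Capture around 60 frames per second, and give each roll independent labels for direction and visible phase. Publish the full counts, then average within each view after aligning by (t − t0)/T. Set t0 when a middle segment's ventral midline is centered, and let T be the time it takes to return. Read onsets from contracting views alone, requiring that a muscle both brighten and shorten.

Stronger stimulation of the nearer nociceptors is the likely cause, but this is unproven, and the proportion may differ on your microscope. Score a pilot batch before fixing your sample size.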